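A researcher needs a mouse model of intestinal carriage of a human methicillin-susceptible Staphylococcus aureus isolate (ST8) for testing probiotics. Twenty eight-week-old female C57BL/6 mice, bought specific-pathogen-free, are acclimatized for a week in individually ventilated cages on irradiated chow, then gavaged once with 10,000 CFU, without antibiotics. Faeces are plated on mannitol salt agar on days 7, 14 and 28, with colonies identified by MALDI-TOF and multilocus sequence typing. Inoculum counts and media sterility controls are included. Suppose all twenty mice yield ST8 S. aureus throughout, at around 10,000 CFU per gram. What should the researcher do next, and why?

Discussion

The aim is to measure persistence of the administered human strain, whereas the plates count any S. aureus that reaches the faeces. The solution depends on whether those are the same thing.

First, consider passive transit. A single dose of 10,000 CFU would clear within days, and mice passing roughly a gram of faeces daily are each shedding about that whole dose every day. The organism must be multiplying somewhere. Coprophagy and grooming may help sustain it, but that is acceptable in a carriage model whose later trials treat the cage as the unit. Second, consider the count. Mannitol salt agar also grows other mouse staphylococci, but MALDI-TOF settles the species. A 30 mg pellet would hold about 300 CFU, enough to establish carriage and reveal a tenfold fall if most of the homogenate is plated.

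Third, consider whose strain is being counted. Specific-pathogen-free status often does not exclude S. aureus, which can pass from mother to pup for generations in breeding colonies. Nobody cultured these mice before gavage, and there is no undosed group. The ST8 match is real evidence, since many resident strains belong to other types, but seven housekeeping genes identify only a lineage, and this common human lineage can also inhabit laboratory mice. Meanwhile, a small dose taking in all twenty animals against an intact microbiota, then holding level for a month, is surprisingly good. Established carriage would produce exactly that pattern, and neither inoculum counts nor sterile media would expose it.

The researcher should therefore sequence the genomes of the gavage stock and several early and late faecal isolates from each cage before starting probiotic work. A handful of differences would support the model, while many dozens or hundreds would indicate another source. Prior carriage is a substantial risk, though far from proven, and it would mean testing probiotics against the wrong organism. As a precaution, the next cohort should be cultured before dosing and include separately caged, vehicle-only mice.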